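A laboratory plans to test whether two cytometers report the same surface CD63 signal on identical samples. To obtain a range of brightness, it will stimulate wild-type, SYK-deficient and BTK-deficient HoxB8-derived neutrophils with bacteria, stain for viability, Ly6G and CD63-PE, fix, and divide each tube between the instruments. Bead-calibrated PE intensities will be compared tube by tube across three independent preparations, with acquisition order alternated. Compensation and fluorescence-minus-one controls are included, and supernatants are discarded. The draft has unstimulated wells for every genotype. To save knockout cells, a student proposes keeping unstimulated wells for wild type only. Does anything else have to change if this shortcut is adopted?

CD63 starts mainly in the membranes of primary granules and reaches the surface when they fuse. It may then stay there, be internalised, or leave on vesicles with the discarded supernatant. Loss of SYK or BTK could alter these movements, as well as the resting surface level. Without unstimulated knockout wells, a low signal could not be assigned to a low baseline or a weak response.

Does the comparison need that distinction? All of those events happen before the stained, fixed sample is divided. Whatever CD63 remains, both cytometers receive the same labelled population, and each tube is compared with itself. The knockouts are there to supply different brightnesses, so no fold change over their own baseline enters the result.

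Could the signal diverge after the split? PE can fade and fixed cells can change while waiting, but alternating acquisition order keeps that from consistently favouring one instrument. Bead calibration puts the detectors on a common scale, and compensation handles spillover. Any antibody bound nonspecifically to cells or attached bacteria is shared by both halves, while the viability and Ly6G stains allow the same population to be selected on each machine.

What about the dim end, where instruments often differ most? Unstimulated wild-type cells still provide a resting signal, and the fluorescence-minus-one controls show the background beneath it. Resting knockouts would most likely add more points in that same region. Stimulated wild-type cells should supply the bright end, with stimulated knockouts contributing wherever they fall. A few pairs are lost, but all three independent preparations remain, so the comparison keeps its replication and essentially the same range.

The omitted wells would matter for a claim about how SYK or BTK affects degranulation, but this experiment asks only whether two instruments agree on identical material. The student's shortcut can be adopted with nothing else changed.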